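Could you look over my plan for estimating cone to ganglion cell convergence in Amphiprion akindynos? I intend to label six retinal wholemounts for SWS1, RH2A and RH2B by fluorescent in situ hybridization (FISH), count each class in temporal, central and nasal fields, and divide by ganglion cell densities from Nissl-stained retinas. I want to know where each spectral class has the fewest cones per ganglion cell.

Take your numerators from fixed, unhybridized retinas. In this species, FISH generally gives lower cone densities and more variable maps than morphology, so your ratios would tend to be too small. That difference is known only qualitatively, and its cause is unsettled.

Use the probes to confirm identity: SWS1 fills the single cones, while RH2A and RH2B occupy opposite members of nearly every double cone. Then count cones by shape in the unhybridized tissue. Divide single cone density by local ganglion cell density for SWS1, and do the same with double cone pairs for each RH2 class.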